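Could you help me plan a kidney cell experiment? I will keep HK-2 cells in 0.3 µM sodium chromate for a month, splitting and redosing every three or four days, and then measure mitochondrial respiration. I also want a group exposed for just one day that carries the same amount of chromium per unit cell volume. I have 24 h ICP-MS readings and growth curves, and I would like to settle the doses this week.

Measure the long exposure before fixing the short dose. Redosed, passaged A549 cells can level off at around a third of their day-one chromium, so you may need less than 0.3 µM. That thinly supported ratio may differ in HK-2 cells.

Run a two-week pilot, checking weekly for a plateau at fixed density, medium volume and time after dosing. Using background-corrected values, multiply your acute test dose by chronic burden / acute burden. Bracket that dose at the same density, interpolate, and confirm in sister cultures when you measure respiration.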